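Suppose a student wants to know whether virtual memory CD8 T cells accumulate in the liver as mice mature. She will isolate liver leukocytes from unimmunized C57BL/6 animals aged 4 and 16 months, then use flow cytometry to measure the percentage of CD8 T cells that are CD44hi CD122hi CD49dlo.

1. What might that percentage conceal?

In this strain's spleen, the same gate contains Ly49+ and Ly49− cells that age differently, so one can obscure a change in the other.

2. How can she tell whether this matters in liver?

The effect is not established there, and labs report differing results. She should stain a few livers per age for Ly49 and compare ages with and without the positive cells.

3. What should she then report?

If excluding them materially alters her answer, she should give both fractions and the total at each age. If not, her planned percentage suffices.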